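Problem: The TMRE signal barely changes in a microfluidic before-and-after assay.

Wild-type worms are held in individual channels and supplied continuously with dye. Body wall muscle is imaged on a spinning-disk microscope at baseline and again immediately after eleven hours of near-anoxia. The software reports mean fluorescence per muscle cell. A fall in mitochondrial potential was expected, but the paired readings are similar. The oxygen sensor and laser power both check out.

Only the second image follows prolonged hypoxia, which creates mitochondrial protein aggregates that TMRE also stains. Their light can prop up the cell mean while mitochondria depolarize, and pairing cannot cancel it.

In single slices from both time points, detect bright puncta with identical settings, enlarge them by about one resolution width, and remove them from a permissive mitochondrial mask. Compare each worm's median remaining intensity, and tally puncta separately. The bias is of unknown size, so run the comparison with and without removal.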